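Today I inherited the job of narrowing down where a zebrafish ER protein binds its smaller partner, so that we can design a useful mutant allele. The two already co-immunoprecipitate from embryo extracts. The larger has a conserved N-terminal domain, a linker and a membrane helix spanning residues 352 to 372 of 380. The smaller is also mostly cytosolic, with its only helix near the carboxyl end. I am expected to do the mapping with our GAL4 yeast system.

It would be easy to assume that the conserved domain does the binding and tile only the cytosolic region. With two tail-anchored proteins, though, every tile might then lack something essential, because the membrane end can be the interface or set up the encounter. Leaving it attached is compatible with specific two-hybrid signals from ER proteins.

First I need a baseline: residues 1 to 380 against the entire partner, with natural stops and amino-terminal GAL4 fusions, each taking a turn as bait. In parallel I'll cut the larger protein after 351 and the smaller before its helix, testing those cuts singly and together under both histidine and adenine selection. A western will show whether a dead construct is simply missing.

If the baseline works, I'll remove the conserved domain, then the linker, always ending at 380. Each fragment must also face empty vector and an unrelated tail-anchored ER protein, since trimming can create partnerships the whole protein lacks. If the baseline fails, the anchorless pair and split-ubiquitin are my alternatives.

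Little is known about how well this carries beyond a few plant proteins. Before choosing an allele, I'll repeat the embryo pull-down in both directions, with and without anchors.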